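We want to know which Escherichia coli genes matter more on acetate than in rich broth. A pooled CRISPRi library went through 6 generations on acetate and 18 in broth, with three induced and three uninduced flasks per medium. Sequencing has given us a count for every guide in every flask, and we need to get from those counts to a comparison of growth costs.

A strain's share of a pool halves for every doubling it falls behind the culture. If it doubles n times while the culture doubles m times, its abundance becomes x = b × 2^(n − m). Estimate b from that medium's mean uninduced counts per million, omitting sparse guides. Solving with a pseudocount gives n = m + log2((x + 0.5)/b).

Constant growth costs would make broth log2 fold changes triple the acetate ones. However, escapers, count floors and knockdown lag can bend that relationship, so dividing by 18 and 6 can manufacture medium-specific genes. Plot one against the other to see.

If the trend bends, and most equally depleted guides behave alike across media, the bend is bias. Remove it by passing all induced samples' n values, as one matrix, to limma's normalizeBetweenArrays(N, method="cyclicloess").

Inverting the equation turns the aligned n* into b × 2^(n* − m). Rescale to original depths, round, and test ~ condition * exposure in DESeq2 alongside untouched uninduced counts. Exposure means induced generations if the corrected slope is three, but simply induction status if it approaches one.

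The result is relative and the method only lightly validated, so confirm candidates with individual growth curves.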